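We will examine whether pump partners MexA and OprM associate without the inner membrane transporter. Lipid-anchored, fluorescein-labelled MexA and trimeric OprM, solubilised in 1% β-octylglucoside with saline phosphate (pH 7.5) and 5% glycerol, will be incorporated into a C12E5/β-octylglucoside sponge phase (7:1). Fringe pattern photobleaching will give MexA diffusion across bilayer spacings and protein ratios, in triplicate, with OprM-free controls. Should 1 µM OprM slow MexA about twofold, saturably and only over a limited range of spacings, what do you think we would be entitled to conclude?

Slower diffusion tells you that something is dragging on MexA, so the question is whether anything besides binding to OprM could give this whole pattern.

OprM might crowd the bilayers or change the sponge's viscosity or structure. However, 1 µM is roughly 0.15 mg/mL of trimer in a phase containing on the order of 100 mg/mL of surfactant, and it would cover well under 1% of the membrane. Halving diffusion by obstruction would take coverage in the tens of percent. A general change in the medium would also be unlikely both to saturate with protein ratio and to appear only at certain spacings. The accompanying detergent should be accounted for by your OprM-free controls in the same buffer.

The proteins might instead associate side by side in one bilayer, or form nonspecific aggregates. Either could slow MexA, but neither readily explains a window of spacings. Lateral binding should persist as the bilayers move apart, whereas proteins anchored in facing bilayers can meet only when the gap suits their combined reach. Aggregation would also tend to give very slow or immobile material, which you would see in the recovery curves, instead of a modest plateau. A twofold change is reasonable when a mobile lipid anchor becomes coupled to a larger transmembrane protein.

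You would be entitled to conclude that MexA and OprM associate without MexB in this system, most probably by bridging facing bilayers, as they would across the periplasm. The favourable spacing, taken from the final sample composition, gives an approximate span for the complex. The saturation point gives an apparent stoichiometry, provided binding is tight and you know the active protein concentrations. The twofold factor itself does not count subunits, and the result would not show that the complex opens OprM, transports anything or exists without MexB in living cells.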